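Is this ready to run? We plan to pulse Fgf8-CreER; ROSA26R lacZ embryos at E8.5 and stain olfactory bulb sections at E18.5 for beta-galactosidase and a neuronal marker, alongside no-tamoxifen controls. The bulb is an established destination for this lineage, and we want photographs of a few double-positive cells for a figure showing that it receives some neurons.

People will ask about background staining, which your untreated controls will reveal. A subtler issue is that a lineage label may show only part of a family, since cells must both inherit the switch and express its product. ROSA26R may leave some Fgf8-lineage neurons unstained, though nobody knows why and reports from different labs conflict. A blank region therefore can't prove that nothing arrived. For that claim, you would check Cre timing and efficiency, then cross-check with a Tau neuronal reporter.

Your figure, however, rests entirely on cells that do stain. Missed neurons would reduce your choice of examples, but couldn't make a double-positive cell false, and you are neither counting cells nor excluding regions. Run it as written with ROSA26R alone, and report the stained bulb as receiving neurons.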